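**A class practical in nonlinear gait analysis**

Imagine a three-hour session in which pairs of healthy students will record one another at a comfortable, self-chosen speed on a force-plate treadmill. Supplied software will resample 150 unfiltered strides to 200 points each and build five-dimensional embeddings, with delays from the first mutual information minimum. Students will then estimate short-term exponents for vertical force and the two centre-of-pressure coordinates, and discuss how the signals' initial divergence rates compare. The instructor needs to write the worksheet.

Make students draw all three divergence curves, through to levelling off, before they calculate any slope. They should expect a bend near 0.5–0.75 stride in vertical force, near 1.5–2 strides in side-to-side centre of pressure, and later in the fore-aft coordinate, where creeping along the belt may postpone it. A worksheet prescribing one stride would have them compare a line fitted through a bend with two lines that never reach one.

Next, have them add step and stride fits, vary each endpoint slightly, and note how the slopes respond. A common window passes only if it remains within all three rises and gives nearly unchanged slopes.

Then introduce fitting over 10–90% of the maximum, presenting it as a reasonable alternative without claiming superior reliability. Changing millimetres to metres lowers a log curve, so the limits need defining. Students can experiment with subtracting the starting value, dividing by the total rise, and locating the first crossings of 0.1 and 0.9. They then fit the original curve between those times.

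Require each report to give the plots, the definition, the curve length and both the stride and 10–90% slopes.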